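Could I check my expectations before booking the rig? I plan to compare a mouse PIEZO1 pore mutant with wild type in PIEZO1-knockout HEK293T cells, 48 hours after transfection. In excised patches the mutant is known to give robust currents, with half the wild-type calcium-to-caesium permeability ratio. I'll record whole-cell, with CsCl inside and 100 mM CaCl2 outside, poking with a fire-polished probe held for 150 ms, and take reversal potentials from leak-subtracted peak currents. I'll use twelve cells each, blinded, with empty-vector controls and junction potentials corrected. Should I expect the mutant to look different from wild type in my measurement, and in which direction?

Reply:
The first question is whether a difference seen in excised patches should carry over to poking whole cells. The stimulus affects how many channels open and how quickly, whereas reversal depends on what passes through the open pore. Your mutant gives robust currents, so there is no particular reason to expect it to fall silent, and differences in expression or inactivation should mainly alter amplitude.

Next is whether a twofold change is large enough to see in your solutions. Assuming about 150 mM internal caesium and a wild-type permeability ratio a little above one, the constant-field equation puts reversal near +8 mV. Halving the ratio moves it to about −4 mV. Activity corrections and PIEZO1's modest chloride permeability affect the absolute values, but leave the direction unchanged. With cell-to-cell scatter of a few millivolts, twelve cells per group should resolve that gap comfortably.

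The most plausible complication is that calcium entering from a 100 mM bath could activate endogenous chloride channels, pulling both reversals towards the chloride equilibrium potential. Empty-vector cells would not reveal this, because they lack the calcium entry. However, you are measuring the PIEZO1 peak, which arrives within milliseconds, while secondary currents in these cells should be small at that point and build later in the 150 ms hold. Leak subtraction also removes any steady conductance present before the poke. Series resistance is similarly unthreatening, since the evoked current vanishes at reversal, and you are already correcting junction potentials.

So yes, expect the mutant to look different, with a reversal potential more negative than wild type by roughly 10 to 12 mV, corresponding to about half the calcium-to-caesium permeability ratio. The knockout background means that native PIEZO1 will not dilute the difference. I am very confident of the direction and reasonably confident of the size, and I would book the rig and run the comparison as you have described it.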